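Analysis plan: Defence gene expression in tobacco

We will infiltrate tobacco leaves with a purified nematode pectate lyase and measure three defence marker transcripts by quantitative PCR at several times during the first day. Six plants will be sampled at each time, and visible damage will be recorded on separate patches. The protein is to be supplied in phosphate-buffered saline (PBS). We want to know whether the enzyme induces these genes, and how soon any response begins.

The infiltration buffer will be settled before any RNA is collected. In *Nicotiana benthamiana*, some nematode pectate lyases cause far less damage in PBS than in a buffer near their pH optimum. Whether this extends to tobacco or to defence transcripts is unknown, but flat expression in PBS alone would be weak evidence that the plant does not respond.

We will locate the optimum by assaying polygalacturonic acid cleavage at 235 nm from pH 3.8 to 10. The enzyme will be dialyzed into phosphate-free buffer near that optimum and infiltrated at 0.3 mg/mL, with the same buffer alone in the opposite half of the leaf. A pilot will include PBS pairs to check whether the buffer matters here, and will set sampling times that precede any tissue collapse.

For each plant, we will subtract the enzyme half's reference-normalized Ct from the buffer half's. With efficient amplification, this estimates log2 induction beyond the buffer's direct effect. We will base our conclusion on these paired differences in the buffer near the optimum, stating its composition and pH.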